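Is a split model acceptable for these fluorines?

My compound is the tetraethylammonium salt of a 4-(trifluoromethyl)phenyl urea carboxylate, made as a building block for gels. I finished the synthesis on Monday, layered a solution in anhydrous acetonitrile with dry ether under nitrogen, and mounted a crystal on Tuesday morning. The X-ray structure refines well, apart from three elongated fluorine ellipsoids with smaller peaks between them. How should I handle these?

Yes, treat this as rotational disorder. The group's identity becomes a concern when such a basic salt spends weeks in wet solvent, where aryl CF₃ can turn into COOH. Your fresh material crystallised overnight under dry conditions, so it had no such exposure.

Assign the intervening peaks to a second orientation and refine the two occupancies with their sum fixed at one. Restrain the C–F distances to about 1.33 Å, keep the F···F distances similar, and restrain the displacement parameters gently. Finish by confirming sensible ellipsoids and a flat difference map.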